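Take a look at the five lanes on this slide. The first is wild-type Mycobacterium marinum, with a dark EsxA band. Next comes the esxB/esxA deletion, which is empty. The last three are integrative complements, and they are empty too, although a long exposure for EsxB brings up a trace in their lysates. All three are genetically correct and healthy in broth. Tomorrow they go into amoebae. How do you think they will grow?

It is tempting to match lanes and say they will grow like the deletion. The better bet is close to wild type. The blot needs a certain amount of protein to show a band, and the bacterium apparently needs less than that to grow in an amoeba. That dark first lane tells you nothing about whether you could see a small amount. The trace of EsxB even hints that some EsxA is there, since the two are expressed together.

So we keep all three clones and report all three. We infect with equal loads, include both reference strains, and watch fluorescence for about 72 hours at 25°C, in at least three separate experiments. At our prechosen time, we take each strain's fold increase. Subtract the mutant's from the complement's, then divide by wild type's minus the mutant's. If you repeatedly get nearly one, growth is rescued.

You do have to run it, because the evidence behind this bet is slim and individual clones can fail. Claims about secretion, vacuole damage or virulence in animals need their own measurements.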